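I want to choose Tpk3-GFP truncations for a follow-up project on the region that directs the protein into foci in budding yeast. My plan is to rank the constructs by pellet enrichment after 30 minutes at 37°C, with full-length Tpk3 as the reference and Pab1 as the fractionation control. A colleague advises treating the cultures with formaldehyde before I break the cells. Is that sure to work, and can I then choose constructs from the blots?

Yes, for detecting enrichment of full-length Tpk3-GFP at 37°C, crosslinking works. Without it, that protein shows no pellet enrichment, despite having foci in fixed cells. Pab1 still pellets, so your control would look fine while your reference gave you nothing to rank against.

That assurance does not extend to your truncations, and the blots alone cannot establish recruitment. Crosslinking might preserve a fragile association, or it might create or enlarge clusters in stressed cells. Choose your constructs this way.

1. Grow stressed and unstressed cultures of every construct, including the full-length reference. Divide each after treatment, and keep one half native.
2. Add formaldehyde to the other half to 1% (v/v), and hold it in ice water for 1 hour. Treat the unstressed cells identically.
3. Quench with 0.1 M glycine. Harvest, wash and lyse the cells, processing the native halves without the wait.
4. Clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C.
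5. Blot both fractions, and confirm that Pyk1 stays soluble. For each construct, compare the stressed pellet-to-supernatant ratio with the unstressed one. Keep native fractionation wherever it detects enrichment, and otherwise report both preparations. Rank constructs only against a reference prepared in the same way.
6. Image live stressed and unstressed cells at their treatment temperatures, then fix and reimage with identical settings. Heat-induced live foci show that fixation did not create them. If foci appear only after fixation, suspect an artefact and withhold the recruitment claim.

Two negative pellets do not exclude foci, so look at every construct alive. If the full-length protein forms heat-induced live foci, take forward the truncations that lose both those foci and crosslinked enrichment.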